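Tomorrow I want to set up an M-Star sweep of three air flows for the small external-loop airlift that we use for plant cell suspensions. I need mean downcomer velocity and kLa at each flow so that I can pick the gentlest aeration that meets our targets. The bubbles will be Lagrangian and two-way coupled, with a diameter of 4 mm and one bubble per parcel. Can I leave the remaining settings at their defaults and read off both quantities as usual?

A parcel of N bubbles pushes on the liquid with N^n times the force of one bubble, where n is the third-law coupling exponent. M-Star starts with n = 0.5, so grouping bubbles removes much of their push. That matters when gas drives the flow, as it does in my loop. If I were grouping them in fifties in a pilot airlift, I would expect to lose about half the velocity while kLa hardly moved. I would then raise n to 1 and check the two outputs separately against individual tracking.

But my parcels each hold one bubble, and 1 raised to any power is 1. Every bubble already passes its full force to the liquid. My sweep is itself the individually tracked case that a grouped run would be trying to reproduce, and rerunning it with another exponent would tell me nothing.

I'll keep the default, do my normal grid and averaging checks, and choose the lowest air flow that meets both the velocity and kLa targets.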